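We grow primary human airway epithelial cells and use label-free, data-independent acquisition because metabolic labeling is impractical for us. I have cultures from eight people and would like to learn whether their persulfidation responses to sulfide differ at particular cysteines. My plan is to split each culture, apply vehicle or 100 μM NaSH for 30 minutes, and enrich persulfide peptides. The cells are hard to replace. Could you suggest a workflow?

Establish that there is a response before using all eight cultures. Whatever the acquisition method, a short NaSH treatment can produce next to no site increases in cells where polysulfide, or GYY4137 given for hours, raises the majority. You could end up comparing noise between people.

Labs do not all see this. Endothelial and other cells can show clearly higher total persulfidation after 1 to 24 hours of sulfide salt. Whether timing, cell type, or readout accounts for that is untested, so check your own system.

Divide your most plentiful culture among vehicle, the planned pulse, a four-hour NaSH exposure, and a positive control of 200 μM Na₂S₄ for 30 minutes. Use replicate wells and fresh solutions, since oxidized sulfide stocks may act differently. Correct loading with non-cysteine peptides from unenriched input, and disable automatic normalization across the enriched runs, which could cancel a general rise.

If NaSH reproducibly raises sites, carry that condition forward and retain the control. If only polysulfide works, the assay is functioning, so try other sulfide doses and examine total persulfidation on a tag-switch gel. If nothing moves, review the reagents, enrichment, and normalization before spending more cells.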